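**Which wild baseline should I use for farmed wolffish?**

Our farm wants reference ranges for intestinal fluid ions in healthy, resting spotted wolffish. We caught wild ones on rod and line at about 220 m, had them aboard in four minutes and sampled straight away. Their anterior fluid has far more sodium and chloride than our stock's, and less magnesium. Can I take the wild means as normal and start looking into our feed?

First let wild fish recover in aerated seawater at their habitat temperature, and take your baseline from those. Even a short haul without a swim bladder probably forces seawater into the intestine, raising anterior Na⁺, Cl⁻ and osmolality, diluting Mg²⁺ and imitating an absorption gradient. That alone could explain your difference.

The minimum recovery isn't established, so sample from about day nine until readings plateau, with no feeding or handling for at least four days beforehand. Gut osmolality should then sit close to plasma. Keep your present numbers only as a post-capture comparison.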